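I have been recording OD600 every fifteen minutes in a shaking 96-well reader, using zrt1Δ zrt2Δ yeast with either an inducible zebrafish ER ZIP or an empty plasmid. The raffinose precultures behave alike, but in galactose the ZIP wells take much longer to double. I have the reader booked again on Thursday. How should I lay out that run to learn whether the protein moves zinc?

Most people would start with a zinc titration, expecting to feed a starved strain. However, an ER ZIP can apparently push cytosolic zinc to harmful levels even in this background. If zinc slows your cultures further, you will not know whether you worsened that excess or added an independent stress. Build Thursday's run around the membrane-permeable chelator TPEN, because zinc removal is unlikely to cure ordinary expression toxicity.

1. Give most of the plate to replicate wells of both strains in galactose with TPEN or solvent alone, all at one starting density. Begin at 20 µM and include lower doses in case the control stalls. That figure comes from agar, so liquid may need adjustment. EDTA would chiefly bind zinc in the medium.
2. Calculate each growth rate as the slope of ln(blank-corrected OD600) against time during exponential growth. Count rescue only when the ZIP rate with TPEN exceeds the ZIP rate with solvent. The ZIP-to-vector ratio can rise just because the vector slowed.
3. Use leftover wells for 3 mM ZnCl₂, as milder doses can miss sensitivity. Further slowing corroborates chelator rescue without demonstrating surface expression. Faster growth points toward a depleted ER, and no change under either treatment leaves the question unanswered.
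4. Follow up with induced cultures of both strains. Measure ZRT1 promoter-luciferase, which is repressed by cytosolic zinc. Then assess secretory zinc indirectly through alkaline phosphatase, following p-nitrophenyl phosphate cleavage at 405 nm in protein-matched lysates. Transport predicts that both values will lie below the vector's.

Faster growth in TPEN lets you say that the data are consistent with zinc entering the cytosol, and the other tests add confidence. Only one ZIP underlies this expectation, so yours may differ. Since TPEN is not specific for zinc, plan zinc add-back wells and an inactive mutant. The curves cannot tell you where the protein sits.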